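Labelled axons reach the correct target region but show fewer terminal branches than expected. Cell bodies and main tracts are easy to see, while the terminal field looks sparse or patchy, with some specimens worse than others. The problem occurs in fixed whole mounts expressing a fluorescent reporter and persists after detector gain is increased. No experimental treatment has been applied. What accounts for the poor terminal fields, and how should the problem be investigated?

The likeliest explanation is that the branches are present but poorly labelled or preserved. Thin terminals hold little reporter, and extra gain amplifies noise along with signal. The quickest test is to image the same terminal field live or freshly dissected, then again after fixation.

1. If terminals are faint in both, suspect weak labelling. Use a membrane-targeted reporter, allow longer expression, or immunostain against the reporter.
2. If they disappear or become beaded after processing, suspect fixation or handling. Fix promptly in fresh, methanol-free 4% paraformaldehyde, standardise the time, and avoid alcohols and compression.
3. If branches fade with depth, suspect scattering or, in stained samples, poor antibody penetration. Image from the other side or cut sections to confirm. Clear the tissue, match the immersion medium to the mountant, and extend antibody incubations to two or three days with about 0.5% Triton X-100.
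4. If they appear at higher magnification, the sampling was too coarse. Use a high numerical aperture objective, roughly 0.1 µm pixels and 0.3 to 0.5 µm z steps.
5. If bright branches end cleanly, check developmental stage and mosaic expression, then consider reporter toxicity or genetic background. Compare with older specimens and a lower-expressing line. If you use a driver, such as a split-GAL4, that line may itself stunt arbors, though how often this happens is unknown. See whether its other labelled cell types are also shortened, and try an independent driver with the same reporter.

If doubt remains, label the axons independently with DiI or a dye fill, including animals without the transgenes, since a stunted axon looks sparse with any label. Sparse arbors in those animals too suggest that the morphology is normal, and that the expected count may come from a different stage or cell type.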